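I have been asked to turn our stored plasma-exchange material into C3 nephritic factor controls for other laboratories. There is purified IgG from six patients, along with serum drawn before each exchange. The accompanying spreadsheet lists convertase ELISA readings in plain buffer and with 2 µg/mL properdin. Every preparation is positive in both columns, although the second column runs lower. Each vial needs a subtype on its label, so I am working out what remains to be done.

Printing "independent" on everything could send out properdin-inhibited antibodies under the wrong name. They often remain ELISA-positive at 2 µg/mL, which is below circulating levels. The lower readings cannot settle it either, because independent antibodies also lose binding. Function has to decide my labels.

First I will mix each serum equally with normal serum to restore C3, build convertases on rabbit erythrocytes under C5 blockade, and develop lysis separately. The essential comparison is between time courses with and without properdin inhibition, using Salp20 at 6.25 µg/mL of undiluted serum.

I will score once control lysis reaches background, around 30 and 40 minutes with properdin and 50 and 60 without. My ratio is mean sample lysis divided by mean lysis of matching pooled normal serum in that run. Each condition gets its own cutoff, the healthy donors' mean ratio plus three standard deviations. I must check for outliers, since healthy people can carry inhibited activity.

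Activity in both conditions earns "independent", activity only with properdin earns "dependent", and activity only without it earns "inhibited". I will confirm by adding the IgG to properdin-depleted and normal serum, comparing magnitudes because purified inhibited antibodies can work weakly in normal serum.

Then I will repeat the ELISA with 0, 0.5, 1, 2 and 4 µg/mL properdin during assembly, going higher to bracket half-maximal inhibition (IC50). I will subtract each C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Inhibited antibodies should have lower IC50 values, but the evidence is thin and values from diluted serum may not transfer to purified IgG. I therefore need to compare estimates and confidence intervals with functionally typed IgG here, letting function resolve intermediate cases.

Until then, the spreadsheet will show binding values and "subtype undetermined".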